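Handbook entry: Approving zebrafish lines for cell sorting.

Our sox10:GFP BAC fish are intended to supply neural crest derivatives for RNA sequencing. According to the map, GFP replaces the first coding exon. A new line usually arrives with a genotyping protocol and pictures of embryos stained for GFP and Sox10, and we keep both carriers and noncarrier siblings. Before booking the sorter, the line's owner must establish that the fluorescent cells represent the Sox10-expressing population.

Establish what the antibody binds before accepting the pictures. A supposed replacement can leave native residues fused to GFP. If the antibody recognizes them, green cells will be double-positive whether or not they belong in your sample.

1. Compare carriers with noncarriers in single confocal planes, since projections blur compartments. Sox10 is mainly nuclear, so cytoplasmic staining that traces GFP suggests reporter detection.

2. Repeat at higher gain. Native staining may be far weaker than fusion staining, and overlooking it hides cells that the reporter misses.

3. Amplify genomic DNA from the 5′ untranslated region into GFP, then sequence and translate the product. Check retained residues against the immunogen. Do this for each line, because maps can omit short remnants and their frequency is unknown.

4. Express any fusion in Sox10-negative cultured cells and stain them. Signal that follows the fusion demonstrates recognition. Include plain GFP to reveal bleed-through and a sample without anti-GFP to test secondary cross-reactivity.

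5. If the fusion is recognized, reject the overlap as validation, because both channels measure the reporter. Select an independent marker, M, for the derivative you want. Stain noncarriers for M and Sox10, and stage-matched carriers for M and GFP.

6. In each group, divide the double-positive count by all Sox10-positive or GFP-positive cells to obtain composition. Divide it by all M-positive cells to obtain coverage. The first describes what you would collect, and the second shows how much of the target population is labeled.

7. Compare both fractions between groups, including a stage when native expression shifts, since a faithful reporter should follow. Record agreement at the population level only. Confirming individual cells requires an antibody or in situ probe whose target is absent from the transgene's products.

Routine double labeling is acceptable when the reporter lacks the antibody's epitopes and carriers stain like their siblings.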